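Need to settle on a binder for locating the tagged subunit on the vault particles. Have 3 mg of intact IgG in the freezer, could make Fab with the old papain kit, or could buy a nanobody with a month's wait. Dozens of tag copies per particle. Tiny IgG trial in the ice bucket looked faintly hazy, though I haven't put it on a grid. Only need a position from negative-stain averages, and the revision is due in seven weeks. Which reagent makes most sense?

I'd make Fab. With dozens of tags per vault, bivalent IgG can crosslink particles, which probably explains the haze. Fab is monovalent, takes days and, at 50 kDa, is easier to see in stain than a 15 kDa nanobody.

1. Check the kit with about 100 µg of IgG, since old papain loses activity. Use fresh 10 to 20 mM cysteine with EDTA near pH 7 at 37 °C, sampling at 1, 2, 4 and 16 hours for a nonreducing gel. Mouse IgG1 often digests better with ficin.
2. Digest 2 mg under the best condition, expecting roughly 0.5 to 1 mg of Fab. Remove the papain resin, or quench soluble enzyme with iodoacetamide.
3. Remove Fc and intact IgG with protein A, if it binds your isotype, then gel filter. Residual IgG or F(ab')2 will still crosslink.
4. Incubate vaults with a threefold to fivefold excess of Fab over tags for 30 to 60 minutes. If the background is crowded, remove free Fab just before staining.
5. Image unlabelled vaults alongside and compare side-view averages, looking for a band of extra density. A tag facing the interior may be poorly accessible.

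While the pilot runs, let your hazy IgG trial warm to room temperature, since some multivalent complexes precipitate only in the cold. Yours may not clear, but if it does, stain it without rechilling. If the vaults are separate and visibly labelled, IgG may be enough.

If the pilot fails, buy fresh papain. Order the nanobody this week only if you want insurance, as it would leave just three weeks for imaging and analysis.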